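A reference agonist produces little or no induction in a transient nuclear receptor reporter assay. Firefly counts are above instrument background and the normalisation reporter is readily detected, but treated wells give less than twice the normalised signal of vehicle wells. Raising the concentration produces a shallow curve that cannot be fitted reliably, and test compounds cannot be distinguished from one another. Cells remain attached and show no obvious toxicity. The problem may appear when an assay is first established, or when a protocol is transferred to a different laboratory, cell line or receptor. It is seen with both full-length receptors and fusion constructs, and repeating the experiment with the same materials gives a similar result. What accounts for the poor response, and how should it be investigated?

The likeliest cause is high basal activity, often from serum ligands, which leaves little room for induction. Next come too little or too much receptor, a mismatched response element or missing partner, and degraded agonist.

On one plate, compare vehicle and fresh agonist in ordinary and charcoal-stripped serum, using 0, 1, 5 and 20 ng receptor plasmid per 96-well with constant total DNA. Inspect both raw signals, since an agonist-responsive normaliser can cancel induction.

If stripping lowers the baseline, keep stripped serum. High signal without receptor suggests endogenous activity or a leaky reporter, so try a minimal promoter. Uniformly low signal calls for checking receptor sequence, expression and reporter pairing, and, for RXR partners, testing with and without about 5 ng unfused RXR plasmid. FXR coactivator two-hybrids can need RXR even though Gal4 binds the DNA, possibly because dimerisation supports recruitment. Failing that, test a proven receptor and reporter pair in HEK293 cells, then substitute your components individually.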